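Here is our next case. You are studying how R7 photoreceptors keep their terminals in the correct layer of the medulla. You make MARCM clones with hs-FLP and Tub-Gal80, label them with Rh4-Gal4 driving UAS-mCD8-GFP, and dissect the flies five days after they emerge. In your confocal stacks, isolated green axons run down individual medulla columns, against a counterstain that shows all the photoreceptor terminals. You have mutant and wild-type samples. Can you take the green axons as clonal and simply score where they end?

Yes, you can. Some of you are hesitating because you remember the larval eye. When we use GMR-Gal4 there, Bolwig's nerve, the larval optic nerve, comes up green in spite of Tub-Gal80. Even an animal without clones shows a bundle going through the optic stalk, and you have to set it aside before counting.

But look at our driver. Rh4-Gal4 labels a subset of adult R7 cells. The larval photoreceptors use Rh5 and Rh6, and the ones that survive as the adult eyelet do not turn on Rh4. So that source of green fibers is absent, and throwing out one projection per brain would only cost you real data.

Go ahead with ordinary scoring, alongside your usual unshocked control. Use the counterstain to find the layers, and record whether each green axon ends in M6, where R7 belongs, or stops short or runs beyond it. Divide misplaced terminals by all labeled terminals for each fly, and compare mutants with wild type, keeping yourself blind to genotype.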